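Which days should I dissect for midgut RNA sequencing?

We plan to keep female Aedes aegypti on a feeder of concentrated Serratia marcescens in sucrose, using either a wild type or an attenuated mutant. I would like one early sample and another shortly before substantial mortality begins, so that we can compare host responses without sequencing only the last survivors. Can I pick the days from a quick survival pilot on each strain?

Yes, provided the pilot covers each strain and sterile sucrose both with and without separate drinking water. A pilot with just the bacterial feeder gives dates that look like properties of the strains but partly reflect the cage setup.

Water extends the lives of Aedes aegypti females on dense S. marcescens, and it can do so very unevenly. For one wild type the median moves by only days, whereas for its attenuated mutant it moves by close to a fortnight. Your pair may differ, but a shift that large could put a supposedly late sample well ahead of any deaths.

Divide one cohort into replicate cups for all six combinations, use the dose intended for sequencing, and count deaths daily. Plot the two water conditions separately. Choose an early day shared by all groups, then a late day for each condition, just before its fastest-dying group begins to decline. Dissect matching controls on each date.

If water changes survival or the distance between the strains, carry both conditions into the sequencing and report the expression contrasts for each. If it changes neither, sequence one.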